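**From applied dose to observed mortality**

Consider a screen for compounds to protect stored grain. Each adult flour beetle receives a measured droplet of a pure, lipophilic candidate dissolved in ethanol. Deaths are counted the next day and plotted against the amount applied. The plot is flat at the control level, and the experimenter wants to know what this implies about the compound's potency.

Let D be the applied dose and f the fraction absorbed, assumed constant. If half the beetles die when fD reaches K, the measured LD50 is K/f. Complete dissolution fixes D but does not ensure a large f, so tenfold poorer uptake mimics tenfold weaker toxicity. Surfactant probably raises f on waxy cuticle. Therefore, before increasing D or switching solvent, include 0.01% Tween-80 in every dose and control. Support comes mainly from psyllids, so check beetle tolerance and compare matched surfactant-free doses against their own control. Killing only with surfactant identifies formulation as the limit.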